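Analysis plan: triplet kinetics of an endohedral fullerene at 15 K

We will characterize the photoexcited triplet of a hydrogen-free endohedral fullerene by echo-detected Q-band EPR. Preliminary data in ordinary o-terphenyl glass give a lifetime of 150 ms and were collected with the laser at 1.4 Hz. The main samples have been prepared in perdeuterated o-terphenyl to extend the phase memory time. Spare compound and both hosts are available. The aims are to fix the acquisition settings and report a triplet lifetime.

The lifetime will be measured afresh in the deuterated host before any acquisition rate is fixed. The preliminary value cannot simply be transferred, since the host contributes to triplet decay even when the guest contains no hydrogen. Against a total rate of about 7 s⁻¹, the loss of a host contribution of order 1 s⁻¹ is appreciable.

For scheduling, we will assume a lifetime 30 to 40% longer, up to 210 ms. The laser rate must satisfy f ≤ 1/[τ ln(1/r)], with the fraction r surviving to the next flash set at 0.01. This gives a provisional ceiling of about 1.0 Hz. Keeping 1.4 Hz would leave over 3%, where the preliminary lifetime predicts under 1%.

The first decay will be acquired at 0.5 Hz, with the delay between flash and echo sequence extending to 1.2 s, beyond five expected lifetimes. The window will be extended if the signal has not reached baseline. Early loss of spin polarization will be fitted separately from the slow decay of the thermalized, absorptive signal. The slow time constant will be accepted as the lifetime only if spin–lattice relaxation is much faster.

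We will then recalculate the ceiling from the fitted value. The working rate will be accepted when halving it leaves both the echo per shot and the fitted lifetime unchanged within uncertainty.

The assumed increase has narrow support and its mechanism is unproven, so it will not enter any reported result. Any isotope effect will be estimated as Δk = 1/τ_H − 1/τ_D from samples degassed and vitrified in the same way, because oxygen content and glass quality could also produce a difference.

Every lifetime will be reported with its temperature, host and isotopic composition. Any phosphorescence cross-check will use matching conditions.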